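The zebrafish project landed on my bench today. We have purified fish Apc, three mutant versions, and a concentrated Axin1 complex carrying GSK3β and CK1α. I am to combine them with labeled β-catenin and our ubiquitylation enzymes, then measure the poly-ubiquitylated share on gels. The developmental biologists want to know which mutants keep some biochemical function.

If Axin1 and its kinases convert much of the substrate alone, a weak Apc will look like a dead one. Unless the uninhibited gap proves wide, I should partly inhibit GSK3 throughout, which lowers the Apc-free baseline disproportionately. I will start near 5 µM CHIR-99021, with 5 mM ATP and a 30-minute stop. I cannot assume that dose suits fish proteins, so I will titrate from 0 to 20 µM for the best ratio of wild type to a still measurable baseline. Every mutant and both references then get that dose, and I will express each gain over baseline relative to wild type's.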